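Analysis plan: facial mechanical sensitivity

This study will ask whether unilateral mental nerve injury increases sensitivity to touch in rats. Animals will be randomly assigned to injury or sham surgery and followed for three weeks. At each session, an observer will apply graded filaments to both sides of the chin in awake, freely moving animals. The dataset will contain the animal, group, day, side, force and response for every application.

**Eligible measurements.** Readings will count only while a trained rat rears and eats continuously from the tester's fingers, which exposes the chin and limits exploration. Fasting and rewards will remain constant. Filaments will span 1.6–40 g, because feeding thresholds average about 16–32 g and a 15 g limit would censor many.

**Threshold estimation.** Six up-down responses around threshold per side, starting from 8 g, will be converted to grams as 10^(X + kδ). Here X is the final log10 force, k is Dixon's value and δ is 0.20. Nonresponders will receive a flagged 40 g.

**Primary comparison.** Each side's change from the mean of its three baselines will be compared with the corresponding change in shams. Hypersensitivity will require a fall on the injured side. Asymmetry alone will not qualify, because the uninjured threshold can rise about twofold and produce it.

**Checks.** Supporting evidence is confined to male rats in one laboratory, so we will confirm that baselines are within range and report both time courses. Any treatment affecting appetite will be considered a potential confounder.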